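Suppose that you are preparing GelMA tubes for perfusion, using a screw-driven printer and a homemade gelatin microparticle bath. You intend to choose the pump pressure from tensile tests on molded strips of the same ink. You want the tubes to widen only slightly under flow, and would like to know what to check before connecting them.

Check the printed wall's stiffness, because molded strips may greatly overstate it. Pneumatically printed porcine GelMA slabs from FRESH v2.0 baths are more than ten times softer than castings and swell about twice as much. Your printer and bath may give a different gap, so allow for much softer tubes until you have measured it. Remove the bath and test printed rings from about three batches beside cast rings of the same ink, matching thickness, light exposure and rinsing. Set the pump pressure from the printed rings' modulus, and report that value.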